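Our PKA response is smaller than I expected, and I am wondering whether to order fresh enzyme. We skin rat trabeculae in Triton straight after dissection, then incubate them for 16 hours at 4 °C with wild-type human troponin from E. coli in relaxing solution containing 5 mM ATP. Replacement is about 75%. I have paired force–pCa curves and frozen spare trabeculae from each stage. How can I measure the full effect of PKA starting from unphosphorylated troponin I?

Look at your baseline before replacing the enzyme. Under these conditions troponin I can carry close to 1 mol Pi/mol before you add anything. The likely reason is that kinases left in the muscle phosphorylate the new troponin, even at 4 °C with no cAMP supplied. Singly phosphorylated protein can already reduce calcium sensitivity, leaving less for PKA to do.

This explanation rests on little data and the kinase is unknown, so test your spares by Phos-tag Western. Use rat and human standards, since the human monophosphorylated band coincides with the rat unphosphorylated band. Phosphorylation equals (1P + 2 × 2P)/(0P + 1P + 2P). At 75% replacement, confirmed from troponin T, dilution should leave a quarter of the fresh value. Anything clearly higher suggests phosphorylation during exchange.

Unless the level is already low, add lambda phosphatase as the last treatment before recording. Using it before exchange allows 16 hours of rephosphorylation, and inhibitors leave native phosphate in place.

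1. Mount the trabecula once exchange is complete.
2. Clear ATP by washing three times in rigor buffer containing 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
3. Wash three times in that buffer made with 1 mM MnCl₂ and without EGTA, which binds this essential cofactor.
4. Add the phosphatase at 3,000 units/mL in the manganese buffer for one hour at room temperature.
5. Wash in relaxing solution three times, for ten minutes each.
6. Set sarcomere length, record the baseline without delay, apply PKA and record again.

Blot treated trabeculae and time-matched controls lacking PKA, aiming for under 0.1 mol Pi/mol. Expect baseline pCa50 to rise by roughly a tenth of a unit, with a shallower curve, slower force redevelopment and similar maximal force. Use each trabecula as its own reference, and remember that myosin-binding protein C, troponin T and the regulatory light chain are dephosphorylated too.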